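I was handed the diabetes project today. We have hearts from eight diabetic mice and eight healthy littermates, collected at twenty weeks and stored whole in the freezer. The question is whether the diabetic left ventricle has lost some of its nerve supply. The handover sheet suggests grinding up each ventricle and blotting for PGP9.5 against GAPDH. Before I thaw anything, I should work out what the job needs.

Which cells would make that band? PGP9.5 is UCHL1, and cardiomyocytes express it too. They appear to supply roughly three quarters of it in healthy mouse myocardium, and they make more after infarction. That share rests on thin evidence, and I would need denervated or cell-specific knockout tissue to check it. Still, losing half the nerves might barely dim my band, so grinding must wait. I'll check that cryosections preserve fibers, then co-stain PGP9.5, troponin T and tyrosine hydroxylase. My readout will be fiber area outside myocytes divided by myocardial area, in matched regions.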